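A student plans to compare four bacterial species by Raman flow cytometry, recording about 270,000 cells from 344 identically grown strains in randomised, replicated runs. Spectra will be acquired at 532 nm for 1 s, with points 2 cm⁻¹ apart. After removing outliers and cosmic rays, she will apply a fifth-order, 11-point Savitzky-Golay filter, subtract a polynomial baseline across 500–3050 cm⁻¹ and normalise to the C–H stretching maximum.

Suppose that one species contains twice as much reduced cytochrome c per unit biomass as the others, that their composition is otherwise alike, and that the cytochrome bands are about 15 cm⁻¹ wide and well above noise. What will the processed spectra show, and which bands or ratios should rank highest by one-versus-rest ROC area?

I'll start with the haem inside the cell. At 532 nm, reduced cytochrome c is resonantly enhanced, so a small fraction of the biomass gives strong bands near 750, 1128, 1314 and 1585 cm⁻¹. Could that signal disappear before it is recorded? Oxidation during handling or photodamage in the beam would weaken it. However, losing the same fraction in every species preserves the twofold difference. To erase it, the richer species would have to lose about half its signal relative to the others, and nothing about identical growth, randomised runs and one-second exposures suggests that.

Next the photons become a spectrum, and I wonder whether the filter leaves the narrow peaks behind. Eleven points span 20 cm⁻¹, slightly more than a band's width, which would cause noticeable flattening with a moving average. A fifth-order polynomial follows such peaks closely, though, and I roughly estimate a height loss of a few percent at most, shared by all species. Bands seven or eight points wide are also easily distinguished from cosmic spikes, and a polynomial baseline spanning 2,550 cm⁻¹ is far too stiff to absorb them.

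Finally, could normalisation divide the difference away? The C–H maximum near 2935 cm⁻¹ comes overwhelmingly from bulk protein, lipid and carbohydrate. Doubling cytochrome barely changes it, so the division corrects for biomass and focus while keeping the contrast.

I therefore expect similar processed spectra, except that one species has a roughly doubled cytochrome contribution at those four bands. Total heights will rise less than twofold where other molecules contribute. The highest one-versus-rest ROC areas for that species should come from these bands relative to C–H, or to phenylalanine at 1003 cm⁻¹ or amide I near 1660 cm⁻¹. The 750 and 1585 cm⁻¹ bands are the likeliest leaders, with 1128 and 1314 close behind. Ratios between cytochrome bands should discriminate poorly, and the other three species should remain indistinguishable from one another.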